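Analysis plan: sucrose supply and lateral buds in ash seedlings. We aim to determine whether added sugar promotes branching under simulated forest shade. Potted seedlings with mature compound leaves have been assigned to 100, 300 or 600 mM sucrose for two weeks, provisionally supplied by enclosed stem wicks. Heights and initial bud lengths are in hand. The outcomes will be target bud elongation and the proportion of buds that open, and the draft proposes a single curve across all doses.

The delivery route must change before any outcome can be interpreted. Enclosing a wick does not reliably stop sugar from crystallizing on it at 300 mM and above. Our two highest treatments could fall short by unknown amounts, flattening the curve. We will preserve those concentrations and supply them through the rachis, the main stalk of a compound leaf.

**Treatment.** At the target node, we will retain only the leaf's innermost two leaflets. The freshly cut rachis will go immediately into a supported 1.5 mL tube containing 103 or 205 g/L sucrose, limiting air entry. Refills will keep the tip covered. After one week, we will renew the surface by cutting away 0.5 cm and reimmersing at once. Only 100 mM will go by wick, through a 0.5 mm hole about 5 mm below the node, with regular inspection for crystals.

**Uptake.** Tubes will be weighed against evaporation blanks throughout, and stalled uptake will prompt an early recut. The method has support only in one rose cultivar, with delivery unconfirmed beyond day eight, so an ash pilot will cover both weeks.

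**Delivery.** Additional seedlings will receive about 3% of their sucrose as ¹³C-sucrose. After four and eight days, we will harvest the internode carrying the bud and those on either side. From each ¹³C:¹²C ratio, R, we will compute δ¹³C (‰) = (R/0.0112372 − 1) × 1000. Enrichment over water-fed seedlings will establish stem delivery. Any claim of bud import will require bud samples.

**Comparisons.** Each route will have osmotically matched mannitol controls. Ash makes and uses mannitol, however, so the pilot must assess whether another osmotic control is needed. We will drop the pooled curve because the routes wound differently.

**Interpretation.** Wick-fed benzylaminopurine at 50–500 µM will test whether buds can respond. We will report sucrose as ineffective only if delivery and responsiveness are confirmed, and only for the shade level used.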